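Dear colleague,

A biochemist would expect "activated" vinculin to be open and ready to form droplets with its partner, talin. But two contacts hold this adhesion protein shut, and the familiar mutant weakens just one. Essentially no droplets form until both are disrupted.

Chemists meet something similar with a drug that recruits two enzymes to destroy a protein. A variant unable to recruit one can work just as well, probably because more accumulates in cells and uses the other. Either way, a surviving route makes the damaged one seem trivial. Now to your project.

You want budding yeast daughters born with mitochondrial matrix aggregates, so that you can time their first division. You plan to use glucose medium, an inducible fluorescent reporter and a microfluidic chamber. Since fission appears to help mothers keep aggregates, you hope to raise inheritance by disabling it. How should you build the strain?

You are counting on one lesion to abolish an outcome, which fails whenever something else can sustain it. Delete only the fission gene DNM1, and continuing fusion weaves mitochondria into nets that concentrate aggregates. These do the work of vinculin's second contact, and you could get fewer loaded daughters than from wild type. Unlike that contact, though, the nets arise from your intervention, so you must prevent their formation.

Build dnm1Δ fzo1Δ, which lacks fusion too and remains tubular. Remove DNM1 first, because losing fusion first costs cells their mitochondrial DNA, and integrate the reporter last. Also make dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous. It should suppress the remaining clustering and give the most inheritance, although Mgm1 also shapes cristae. Induce for about 90 minutes and measure each strain's yield.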